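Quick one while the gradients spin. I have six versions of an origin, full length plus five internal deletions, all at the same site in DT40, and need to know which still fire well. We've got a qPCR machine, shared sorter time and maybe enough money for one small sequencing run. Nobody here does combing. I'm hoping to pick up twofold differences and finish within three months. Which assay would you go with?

I'd use short nascent strand qPCR. It measures initiation locally, suits six constructs at one site and should fit into three months. Twofold differences are detectable with good replication, provided the full-length origin is well above background.

Start with about 100 million exponentially growing cells per preparation. Size the heat-denatured DNA on sucrose, pool roughly 1 to 2 kb, then phosphorylate and digest thoroughly with lambda exonuclease, usually twice. Keep everything RNase-free, because the RNA primers protect your strands. Aim for three independent preparations per construct, spread over at least two verified single-copy clones, with full length in every batch.

Use an insert-specific amplicon near the peak. If your origin depends on G-quadruplex (G4) motifs, keep it the same distance downstream of the last required G4 in all six versions, within about 20 bp, even if that takes different primers. A deletion that pulls a shared amplicon closer can inflate the signal, possibly by the twofold you're looking for. One pair is fine wherever that spacing is unchanged. Add an amplicon on either side, since initiation itself can shift or broaden, and a background site at least 5 kb away. Correct each pair to that clone's genomic DNA, then normalise to an endogenous origin such as c-myc. An RNase-treated aliquot, digested in parallel, controls for exonuclease-resistant GC-rich DNA.

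Spend the first fortnight on full length alone. If it gives less than about fivefold enrichment, improve that before scaling up.

The sorter is useful for following up key mutants by BrdU replication timing, especially if your origin advances a late locus, but timing can miss twofold changes in firing. I'd put the sequencing money into replicates, as nearly all the reads would fall elsewhere.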